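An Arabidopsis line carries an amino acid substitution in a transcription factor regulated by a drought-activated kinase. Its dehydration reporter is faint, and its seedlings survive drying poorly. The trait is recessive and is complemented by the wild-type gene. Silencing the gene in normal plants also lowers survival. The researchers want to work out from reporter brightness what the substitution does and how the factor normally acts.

Suppose the factor represses until signaling converts it into an activator. Let b be expression without it, q its promoter occupancy and f the fraction converted. With activation strength a and repression strength r, a simple illustrative model is

E = b + q[af − r(1 − f)].

A null has q = 0, giving E = b. A protein that cannot convert has f = 0, giving E = b − qr. Neither induces, so both plants can die on drying. If wild-type protein displaces the unconvertible form, both alleles are also recessive and rescuable.

The distinguishing operation is to lower q in the mutant. This raises b − qr toward b, whereas depleting a merely weak activator cannot raise expression. Therefore, silence the gene in mutant and normal plants, with empty-vector controls, and verify depletion. Brightening in the mutant reveals a harmful activity, though survival should approach only the null level.

At rest, af may balance r(1 − f), making wild type resemble a null. Normal function must therefore be inferred by comparing endogenous targets in nulls and wild type, both watered and dehydrated.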